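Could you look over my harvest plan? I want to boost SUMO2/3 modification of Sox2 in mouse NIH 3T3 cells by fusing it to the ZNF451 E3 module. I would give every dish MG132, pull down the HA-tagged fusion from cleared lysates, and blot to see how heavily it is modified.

With every dish receiving MG132, you can't tell whether it helps. It actually weakens the SUMO2/3 signal on the corresponding p53 fusion from cleared HEK293 lysates. That isn't established for Sox2 or mouse cells, and labs' results differ, so add vehicle dishes.

Lyse both groups in your usual buffer and, separately, in hot SDS to recover anything insoluble. Immunoprecipitate, then divide SUMO2/3 by HA. A drop confined to your usual buffer means switching to hot SDS. Keep MG132 only if it increases the ratio.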